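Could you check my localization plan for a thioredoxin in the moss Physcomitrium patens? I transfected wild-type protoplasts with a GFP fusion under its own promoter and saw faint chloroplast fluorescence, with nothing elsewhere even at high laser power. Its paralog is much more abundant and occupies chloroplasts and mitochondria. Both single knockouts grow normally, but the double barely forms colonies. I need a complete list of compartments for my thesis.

The abundant, apparently redundant paralog also occupies mitochondria. While it is present, your protein could be undetectable there even with more sensitive imaging. Transfect the same native-promoter fusion into the verified paralog knockout and wild type in parallel. As a second test, put a strong-promoter version into wild type. Match settings between genotypes and score overlap with a mitochondrial dye in single optical sections. Mitochondrial signal in both tests supports targeting, whereas signal only after overexpression could be mistargeting. Evidence for this approach is thin, so check whether restoring the paralog reverses any change.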